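When a population grows under a handicap, the rare members that get around it leave the most descendants. What we eventually examine may no longer be what we made.

Yeast deletion libraries illustrate this. A sick mutant, regrown many times, can come to withstand a drug treatment that kills a fresh knockout of the same gene, probably because compensating mutations have spread. Its good health reflects its history, and is poor evidence about the deletion.

**Exercise**

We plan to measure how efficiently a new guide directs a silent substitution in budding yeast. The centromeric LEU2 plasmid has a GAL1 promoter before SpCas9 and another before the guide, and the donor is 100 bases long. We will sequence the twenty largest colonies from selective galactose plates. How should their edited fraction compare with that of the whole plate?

**Solution**

Choosing the largest means choosing by growth under a handicap, which favours any cells that have slipped free of it.

Nuclease production and DNA repair slow these cells, much as the deletion slows the library strain. Relief probably comes from recombination between the promoters, which would remove editing machinery and leave LEU2. No long history of passaging is needed, because we do the enriching when we pick. Expect the twenty to understate the plate's edited fraction, by an amount that must be measured.

With two GAL1 promoters, big colonies tend to be poorly edited even when the change is silent. With one, size varies without any established connection to editing. Grow sparse plates for four to five days at 30°C, count both size classes, and genotype about twelve of each. Weight the two fractions by class abundance for a whole-plate estimate. To obtain edited clones, pick small colonies and confirm them by sequencing.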